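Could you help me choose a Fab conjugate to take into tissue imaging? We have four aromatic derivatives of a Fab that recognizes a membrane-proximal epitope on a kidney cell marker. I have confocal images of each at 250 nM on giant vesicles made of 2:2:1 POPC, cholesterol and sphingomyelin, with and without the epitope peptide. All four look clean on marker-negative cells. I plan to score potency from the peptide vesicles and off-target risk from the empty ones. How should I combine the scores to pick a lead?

Remeasure on polymer-coated vesicles before ranking, because both scores may be inflated. Aromatic conjugates can bind bare bilayers directly, and cholesterol increases this despite tightening the packing. Cells probably avoid it through their glycocalyx. Your present scores could reward stickiness as potency or reject a conjugate that is perfectly selective on cells.

1. Prepare empty vesicles containing 0 to 5 mol% DSPE-PEG2000, dividing the remainder 2:2:1 as before. At 3 mol%, that means 38.8% POPC, 38.8% cholesterol and 19.4% sphingomyelin. Take any lipid dye out of the POPC share.

2. Use your existing images to identify the stickiest derivative. Incubate it, and separately the parent Fab, with this series at 250 nM for 15 minutes. Calculate equatorial membrane intensity over background for at least 20 vesicles per condition. A value of 1 indicates no detectable binding.

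3. Select the least PEG that reduces this derivative to the parent's background. This matters most, since the whole ranking depends on that baseline. Expect about 2–3 mol%, and redo the series for any other lipid mixture.

4. Mix anchored peptide into the chosen lipids in organic solvent, initially at 1:250 peptide to lipid, and electroform.

5. Run all four derivatives and the parent against coated vesicles bearing the epitope, an alanine mutant of its critical residues, or nothing. Advance only those that bind the intact epitope alone.

6. Include PEGylated POPC vesicles with epitope as a positive control, where about 5 mol% is a reasonable start. The parent may bind these yet miss the epitope in thicker, stiffer cholesterol-rich membranes, which need not mean that peptide incorporation failed.

7. Rank the qualifying derivatives by epitope-dependent signal, allowing for differences in labeling, and confirm your lead on marker-positive and marker-negative cells.

Keep that last check. Support for this approach is limited to one Fab with two modifications, and matching specificity does not ensure matching affinity.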